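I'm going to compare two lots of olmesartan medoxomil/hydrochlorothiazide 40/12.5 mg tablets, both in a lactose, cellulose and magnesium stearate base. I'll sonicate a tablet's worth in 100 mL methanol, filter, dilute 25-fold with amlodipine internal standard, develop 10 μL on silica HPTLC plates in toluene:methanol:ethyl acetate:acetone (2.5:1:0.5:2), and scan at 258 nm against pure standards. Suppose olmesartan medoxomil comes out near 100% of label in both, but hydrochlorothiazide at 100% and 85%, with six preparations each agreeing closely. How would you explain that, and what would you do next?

With six preparations agreeing closely, a 15-point gap is well beyond random scatter. A dilution or spotting error should move both drugs together, yet olmesartan medoxomil is on target in the same extracts.

Since the standards are pure, could excipients be biasing the hydrochlorothiazide band? They would have to dissolve, migrate with it and alter its signal in only one lot. Cellulose stays on the filter, any dissolved lactose should remain near the origin on silica, and neither lactose nor stearate absorbs appreciably at 258 nm. Both lots also share that base, and one reads 100%, so excipients aren't a credible explanation.

I'd conclude that the second lot really is low in hydrochlorothiazide, at about 10.6 mg per tablet instead of 12.5 mg. Undercharging, blend segregation or degradation could each cause that. Hold the lot and open an out-of-specification investigation, with the validated HPLC assay, content uniformity, related substances and a batch record review to document the shortfall and find its cause.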